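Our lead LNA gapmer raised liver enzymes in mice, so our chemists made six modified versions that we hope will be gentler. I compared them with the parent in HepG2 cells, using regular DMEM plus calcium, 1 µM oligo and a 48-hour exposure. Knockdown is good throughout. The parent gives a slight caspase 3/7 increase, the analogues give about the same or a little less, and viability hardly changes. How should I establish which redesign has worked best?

The usual move is to add replicates and pick the lowest caspase signal, but your assay barely detects even the parent. Glucose-fed hepatoma cells can live on glycolysis despite damaged mitochondria, and knockdown only proves delivery.

Make the cells depend on their mitochondria by replacing glucose with galactose. Mix 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂, leaving 0.5 mL for oligo. Keep a matching glucose arm.

First run the parent and a mouse-tolerated gapmer up to 3 µM over days two to five. Expect much clearer death and caspase activation from the parent in galactose. Choose the day that best separates the pair while untreated cells remain healthy, then titrate all six analogues. Express blank-corrected readings as ratios to oligo-free wells with identical sugar and calcium.

Favor analogues that retain knockdown yet resemble the tolerated control in galactose. This approach has little validation across sequences or cell lines, so your pilot matters, and the winner still needs testing in mice.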